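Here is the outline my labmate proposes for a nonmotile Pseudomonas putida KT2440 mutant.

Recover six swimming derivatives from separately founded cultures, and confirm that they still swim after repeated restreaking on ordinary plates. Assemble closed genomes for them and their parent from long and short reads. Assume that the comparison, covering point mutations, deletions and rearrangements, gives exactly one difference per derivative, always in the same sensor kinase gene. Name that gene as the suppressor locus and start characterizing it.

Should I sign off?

Each derivative would differ from its parent by just one change, in a closed genome checked for deletions and rearrangements. That makes the parental comparison sufficient.

A universally mutated gene deserves suspicion when other changes accompany it and the selection also acts on normal cells. Motile escapers of the Listeria monocytogenes EGD-e rsbX deletion are an example. They carry fliM mutations, as selected wild type does, but each also has a SigB-pathway lesion that is probably the suppressor. Data like those call for wild-type isolates from the same selection and an analysis by pathway.

Under your labmate's assumption, there is no second lesion to take the credit. Stability through restreaking argues against a temporary physiological state, and separate founding cultures mean that the six are independent. The kinase mutations are the only genetic explanation left for their swimming. Finding that the same gene also mutates in selected wild type would not alter this, since a suppressor can be useful in both backgrounds.

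Sign off on the outline, and let the kinase work proceed on that result.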